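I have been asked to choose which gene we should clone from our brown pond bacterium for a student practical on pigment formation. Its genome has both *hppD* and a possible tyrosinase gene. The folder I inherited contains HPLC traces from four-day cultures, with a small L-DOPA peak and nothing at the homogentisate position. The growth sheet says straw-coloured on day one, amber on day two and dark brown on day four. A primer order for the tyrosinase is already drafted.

Before ordering, I need to ask whether these traces could have shown homogentisate at all. They were taken three days after colour appeared. The free compound can largely vanish within half a day of that point, probably by oxidation, while its products keep deepening the brown. Even the amber stage could be too late. L-DOPA does not settle the choice either, since unpigmented cultures can contain it.

I will regrow the strain, watch filtered supernatant at 400 nm, and take a sample the moment it turns straw-coloured. That timing is known mostly from one *Aeromonas* strain, so I will surround it with samples no more than 12 h apart. Each gets cleared of cells, acidified with 100 µL of glacial acetic acid per mL, spun again and held at −20°C. Then I will repeat the C18 run, reading 290 nm and spiking with standard.

If homogentisate appears early, *hppD* becomes my leading candidate. Losing both compound and colour on deletion, and regaining both on complementation, would confirm it. The primers can wait.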